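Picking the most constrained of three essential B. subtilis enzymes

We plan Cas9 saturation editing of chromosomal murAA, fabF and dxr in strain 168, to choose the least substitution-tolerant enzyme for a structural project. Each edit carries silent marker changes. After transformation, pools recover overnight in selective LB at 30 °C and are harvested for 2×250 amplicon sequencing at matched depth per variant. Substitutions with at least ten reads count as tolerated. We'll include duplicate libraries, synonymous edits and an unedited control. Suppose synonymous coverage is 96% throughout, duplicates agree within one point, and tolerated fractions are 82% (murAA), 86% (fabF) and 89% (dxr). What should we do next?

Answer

Before choosing murAA, consider what a substitution has to do to earn ten reads. It must be made, sit in DNA that reaches the pellet, and amplify. None of that requires a working enzyme, so the question is whether anything in the protocol reliably removes the dead variants.

Uneven editing or sequencing depth seems an unlikely source of the ranking, given matched depth and 96% synonymous coverage for every gene. Sequencing errors could invent substitutions, but requiring the silent markers and checking the unedited control largely deals with that. Random sampling is also a poor explanation when duplicates agree within a point, although they would reproduce a systematic bias just as faithfully.

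What worries me is the single overnight recovery. A freshly edited cell inherits functional enzyme and may divide several times before it runs short. Even after it stops, its chromosome remains a PCR template. At generous depth, a variant could fall a hundredfold and still pass your cutoff. Synonymous edits show that you can recover harmless changes, but no listed control shows that you lose lethal ones, and 82–89% against a ceiling of 96% is suspiciously permissive for essential enzymes.

That carryover need not be equal across genes. Losing MurAA blocks peptidoglycan synthesis and tends to lyse cells, releasing their DNA into the discarded medium. Cells short of FabF may instead stall intact, while Dxr loss reaches the wall more indirectly, through the lipid carrier. MurAA is also actively degraded, which shortens its grace period. Your seven-point spread could therefore reflect how quickly dead cells disappear.

I would hold off choosing and rerun the pools with serial dilution for roughly fifteen to twenty further generations, scoring each variant's change in frequency against synonymous edits. Include early stop codons in each gene, and compare enzymes only once those have dropped to background. MurAA may still win, but I am fairly confident that the present percentages cannot establish it.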